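Screens of bacterial extracts are meant to find proteins that bind the signalling molecule pppGpp. Selective binders can score just under the threshold, probably because proteins that bind the related GTP raise the background. Retesting hits cannot recover them, but a second full screen with unlabelled GTP can.

Water laboratories confirm *Legionella pneumophila* by its need for cysteine and its reaction with antibody-coated beads. Some true isolates fail both tests, for no known reason, and are recognised only by PCR or mass spectrometry. In each case, recovery requires a route around the original criterion.

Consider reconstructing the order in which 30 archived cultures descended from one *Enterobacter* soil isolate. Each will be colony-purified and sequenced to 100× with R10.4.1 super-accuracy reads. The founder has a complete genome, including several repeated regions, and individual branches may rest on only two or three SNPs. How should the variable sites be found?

Whatever nominates sites also decides which are never examined, and a rigid criterion will exclude some real ones. The natural choice, Clair3 with `--haploid_precise`, rejects anything it labels heterozygous, which for unexplained reasons includes some well-supported SNPs. These correspond to the overlooked binders and isolates. Losing one in all its carriers could collapse a branch, however carefully the remaining sites were recounted.

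Map to the founder and call with both Clair3 and PACU. Pool their separately filtered sites, retaining repeats that map uniquely at normal depth. Recount in all 30 cultures, assigning N without a clear majority on both strands. Reinstate only heterozygous calls backed by PACU and the counts, since blanket acceptance increases error. Validate a subset against Illumina, and test doubtful branches with polished assemblies.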